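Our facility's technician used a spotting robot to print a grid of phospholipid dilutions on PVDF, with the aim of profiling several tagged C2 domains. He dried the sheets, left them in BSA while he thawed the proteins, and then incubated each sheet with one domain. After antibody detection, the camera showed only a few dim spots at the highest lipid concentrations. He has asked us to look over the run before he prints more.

The step to change is the early BSA soak. Printed lipids, like hand-spotted ones, can lose signal when blocker arrives first, possibly because it shields their head groups. He should thaw the domains beforehand and dilute each to 1–5 µg/mL in newly made 3% BSA in PBS with 0.1% Tween 20. Each dry sheet then goes directly into its mixture for 1.5 hours at room temperature. The benefit is not established for every protein, so he should first try one domain both ways, with equal binding times, and photograph the sheets together.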